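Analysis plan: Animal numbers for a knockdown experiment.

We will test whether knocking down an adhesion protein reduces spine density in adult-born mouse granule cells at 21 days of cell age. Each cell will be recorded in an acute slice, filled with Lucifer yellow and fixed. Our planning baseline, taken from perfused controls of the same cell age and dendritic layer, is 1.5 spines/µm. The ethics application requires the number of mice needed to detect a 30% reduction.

The baseline comes from perfused tissue, whereas the outcome will come from immature cells patched in slices. Such cells can show about 45% lower density despite bright fills, and spine gains in unpatched CA1 neurons do not predict their behavior.

We will therefore assume a control density of 1.5 × 0.56 = 0.84 spines/µm. Because the drop appears roughly proportional across groups, we retain the 30% effect, giving a difference of about 0.25 spines/µm instead of 0.45.

For 80% power at a two-sided 5% level, mice per group will be approximately 16 × (s/0.25)², where s is the standard deviation of mouse means. At the same s, the unadjusted baseline would suggest only about a third as many animals.

The factor is weakly established, so we will also calculate numbers at 0.4 and 0.75, recognizing that our protocol could fall outside this range. A pilot with standardized timing and fixation will supply s and our own factor, mean filled density divided by mean perfused density. The final test will compare filled cells only.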